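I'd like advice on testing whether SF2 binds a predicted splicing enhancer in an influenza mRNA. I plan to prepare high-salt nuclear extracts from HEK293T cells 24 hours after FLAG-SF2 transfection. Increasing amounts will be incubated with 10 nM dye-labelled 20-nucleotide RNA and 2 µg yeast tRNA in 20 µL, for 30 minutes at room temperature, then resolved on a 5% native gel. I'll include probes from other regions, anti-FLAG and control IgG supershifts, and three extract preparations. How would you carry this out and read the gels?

A nuclear extract contains many RNA-binding proteins, so a shifted band alone cannot be assigned to SF2. The planned controls address this well. The tRNA, at roughly 4 µM, is in about 400-fold molar excess over probe and suppresses nonspecific binding, the other probes test selectivity, and the anti-FLAG supershift identifies complexes containing SF2. To mislead, another protein would have to recognise the probe and carry SF2 along stably. That is possible, but a 20-nucleotide RNA leaves little room for a large assembly, and SF2 has its own RNA-recognition domains. Direct binding at a predicted site is the likelier explanation.

Salt carried over from the extract could weaken binding as the dose rises. Adding 4 µL of a roughly 400 mM extract contributes about 80 mM, which is acceptable provided every reaction is balanced with extraction buffer.

The experiment can proceed as planned. A reasonable series is zero and roughly 0.5 to 8 µg of extract protein, with RNase inhibitor and a constant final salt concentration near 100 mM. At a dose giving a partial shift, add about 1 µg of anti-FLAG or control IgG. Run the gel cold in 0.5× TBE and image the dye directly. Mock-transfected extract and an enhancer point mutant are useful additional lanes.

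A positive result is a band that grows with extract, is weak or absent with the other probes, and is supershifted or depleted by anti-FLAG but not IgG in all three preparations. Bands unaffected by anti-FLAG represent other proteins or endogenous SF2, while signal trapped in the wells should not be scored. That pattern shows sequence-selective association of SF2 with the enhancer, most likely by direct binding. Purified SF2 or UV crosslinking followed by FLAG precipitation would be needed only to establish the contact formally.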